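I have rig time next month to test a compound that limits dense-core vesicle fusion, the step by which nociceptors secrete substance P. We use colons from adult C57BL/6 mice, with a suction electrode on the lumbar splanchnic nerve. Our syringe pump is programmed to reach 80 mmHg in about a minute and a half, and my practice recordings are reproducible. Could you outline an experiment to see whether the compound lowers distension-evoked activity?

Reprogramme the pump first, because your present ramp probably ends before much peptide is secreted.

1. At 1 mL/h, run two gentle ramps to 40 mmHg.
2. Start compound, vehicle or 10 µM aprepitant in different preparations.
3. After pretreatment, continue dosing while filling once to 120 mmHg, over approximately ten minutes.
4. Plot evoked firing as a percentage of the second gentle ramp's evoked peak, and compare areas.

Only about a third of this response should be peptide-dependent. Supporting evidence is sparse, so trust a null only if aprepitant works.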